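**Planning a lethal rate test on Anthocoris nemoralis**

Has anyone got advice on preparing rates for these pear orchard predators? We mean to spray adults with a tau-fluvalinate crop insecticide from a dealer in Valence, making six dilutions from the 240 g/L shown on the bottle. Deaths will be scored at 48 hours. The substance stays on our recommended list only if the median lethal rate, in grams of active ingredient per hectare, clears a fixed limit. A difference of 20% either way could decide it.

Get the bottle analysed first. Crop insecticides and fungicides bought in France assay anywhere from roughly 25% under the printed figure to 40% over, and liquids are not exempt. Dosing by the label from a weak bottle could keep a harmful substance on your list, while a strong bottle could get an acceptable one dropped.

Shake it thoroughly and ask for chromatography of three separately diluted portions against a certified standard. Ask also for a portion with a known addition of tau-fluvalinate, to show how much the method recovers. With good recovery and agreement, keep 240 g/L if it lies within the assay's uncertainty. Otherwise calculate from the measured value and quote both.

*Follow-up: How much can I trust that number, and what if the three portions disagree?*

Trust it to its stated uncertainty once both checks pass. Agreement alone is insufficient, since all three could share a bias. If either check fails, correct no doses. Remix, review the extraction and dilutions, and repeat. If no working assay is available, request the lot's certificate of analysis, call your rates nominal and postpone any borderline listing.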